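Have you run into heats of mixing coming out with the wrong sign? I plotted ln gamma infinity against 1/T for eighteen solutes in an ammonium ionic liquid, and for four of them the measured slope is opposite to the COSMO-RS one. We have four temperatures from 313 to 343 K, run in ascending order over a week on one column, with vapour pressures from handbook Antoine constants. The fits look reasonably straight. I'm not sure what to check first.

COSMO-RS can easily get the sign wrong when the heat of mixing is small, and that's my best bet. Check in this order:

1. Multiply each slope by R to get the partial molar excess enthalpy. A 3% drift across your range gives about 1 kJ/mol, so signs that close to zero mean little.
2. Recalculate the four with DIPPR or Wagner vapour pressures. Antoine constants used out of range can tilt a line without bending it.
3. Repeat 313 K, since ascending order confounds temperature with time. Phase loss or drying would shift other solutes too. If retention has moved, recondition and rerun in shuffled order.
4. If the four are alkanes or tail badly, test a second loading for adsorption and extrapolate it out.

If the slopes survive, report them as measured.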